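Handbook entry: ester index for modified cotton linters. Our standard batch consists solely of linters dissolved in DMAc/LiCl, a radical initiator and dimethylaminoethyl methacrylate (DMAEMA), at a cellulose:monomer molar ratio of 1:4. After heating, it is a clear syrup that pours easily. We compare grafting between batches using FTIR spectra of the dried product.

A hasty reading would count crosslinked PDMAEMA particles as grafts if the recipe included a divinyl crosslinker, since those particles survive washing. This recipe has none, so use the ordinary workup.

1. Pour the syrup directly into excess deionized water, because there is no microgel to spin out first.
2. Soak for about five days, changing the water every two days, to extract free chains and reagents.
3. Vacuum-dry to constant mass so that moisture does not distort the spectrum.
4. Report I(1724 cm⁻¹)/I(897 cm⁻¹) as a relative index, since ester absorption alone cannot prove attachment.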